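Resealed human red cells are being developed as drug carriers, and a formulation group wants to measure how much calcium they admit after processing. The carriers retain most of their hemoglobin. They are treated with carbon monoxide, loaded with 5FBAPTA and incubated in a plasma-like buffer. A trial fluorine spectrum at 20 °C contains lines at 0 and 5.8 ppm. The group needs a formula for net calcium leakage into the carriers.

The retained hemoglobin matters, given the cool probe. Calcium-bound 5FBAPTA seems to associate with red cell protein, producing a line too wide to see at 20 °C.

Incoming calcium therefore moves chelator from the free pool, F, into two pools: the dissolved complex, B, and the protein-associated complex, P. Conservation of chelator makes the total proportional to F + B + P, while captured calcium is proportional to B + P. For total chelator C per liter of carriers, it follows that

chelated calcium = C(B + P)/(F + B + P).

Net leakage is the rise in this quantity divided by elapsed time. Reading only two lines sets P to zero and makes the carriers seem tighter than they are.

To recover P, wash initial and final samples in saline without calcium, rupture them by freeze-thawing, and take relaxed spectra at 37 °C. Include the wide band near 7.3 ppm in the fit, then obtain C from a known addition of the chelator's potassium salt.

In ordinary red cells P holds perhaps a third of chelated calcium, a tentative figure that may not transfer. Measure it in the carriers, and test whether ionophore-driven calcium entry enlarges it.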